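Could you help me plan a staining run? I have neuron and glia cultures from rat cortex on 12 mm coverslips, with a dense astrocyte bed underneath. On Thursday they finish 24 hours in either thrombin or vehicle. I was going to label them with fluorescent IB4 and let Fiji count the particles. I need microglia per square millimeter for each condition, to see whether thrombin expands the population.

Add an Iba1 antibody and take your totals from that channel. In cultures like yours, IB4 may pick out round, activated microglia while the branched ones fade into a haze that probably comes from astrocytes. Relaxing the cutoff just makes Fiji count haze. Your vehicle wells are likely to be undercounted most, so any rounding caused by thrombin could pass for population growth.

Before Thursday, titrate rabbit anti-Iba1 on spare untreated coverslips, beginning at 1:800, until you can follow the thin branches. OX42 against CD11b at 1:50 is also suitable.

On Thursday, process both conditions together. Give them 25 minutes in 4% paraformaldehyde, permeabilize in 0.1% Triton X-100, and block with 2% donkey serum for two hours. Leave all coverslips in primary antibody overnight at 4°C.

On Friday, apply a matching Cy5 secondary for an hour, stain the nuclei, and add FITC-IB4 in a calcium-containing buffer. Capture at least ten random fields from each culture without changing the exposure. Keep the lectin channel off while selecting them.

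For your main result, count all nuclei within Iba1-positive cell bodies, regardless of shape or lectin signal, and divide by the area. Compare thrombin with vehicle within each set of sister cultures.

Your particle counter is still useful for the round, IB4-bright subset. Tune its size and brightness limits against coded images scored by hand, using adjacent astrocytes as the brightness reference, and then lock them. Report the round, bright cells that are also Iba1-positive as a share of all Iba1-positive cells. Add MHC II or IL-6 if you intend to claim activation.

This concern rests on qualitative co-staining, so I cannot tell you how large your loss would be. To find out, mark cells in untreated images using lectin alone, then switch on Iba1 and work out what share of round cells and of branched cells you caught.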